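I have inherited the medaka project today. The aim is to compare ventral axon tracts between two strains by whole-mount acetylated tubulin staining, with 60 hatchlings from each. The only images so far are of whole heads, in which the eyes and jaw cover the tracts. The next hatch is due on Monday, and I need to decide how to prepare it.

Scoring whole heads would confuse hidden tracts with missing ones, yet dissecting everything means about ten hours. Zebrafish larvae shed intact brains when fixed in 2% trichloroacetic acid, washed, digested in 1 mg/mL collagenase for 10–20 minutes, washed again and gently swirled. I will try that before committing any fish to paraformaldehyde, whose cross-links may hinder digestion. I cannot assume medaka respond alike, so I will start with a handful, count whole brains and check tract continuity by fluorescence. Bright-field detail and some other antigens will suffer.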